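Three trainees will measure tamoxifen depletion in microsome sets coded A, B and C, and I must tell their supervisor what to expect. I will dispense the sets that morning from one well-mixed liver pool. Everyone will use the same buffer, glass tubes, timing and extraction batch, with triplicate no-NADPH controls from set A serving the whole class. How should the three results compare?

Sharing a correction among differently labelled samples makes me pause. If a sample has losses that its blank lacks, they end up in the quantity being estimated. Different microsome preparations can lose very different amounts of tamoxifen without metabolising it, for unknown reasons, and one preparation's control can then give another a wholly false turnover.

That takes two preparations, though, and I have only one. The letters are labels on portions of the same suspension, handled alike. Set A's control is therefore also B's and C's own control.

I'll tell the supervisor to expect agreement within pipetting and assay scatter. Each trainee can subtract the parent left with NADPH from the shared control mean, divide by starting parent, and report the percentage depleted.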